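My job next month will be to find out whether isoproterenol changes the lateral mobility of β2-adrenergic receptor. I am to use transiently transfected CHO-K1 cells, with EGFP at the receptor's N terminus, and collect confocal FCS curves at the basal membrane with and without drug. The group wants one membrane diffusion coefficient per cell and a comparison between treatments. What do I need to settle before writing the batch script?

Everything rests on the slow time, so I have to get the rest of the curve right. This receptor gives a decay near 100 ms and another near 1 ms. My reflex would be to absorb the latter into a blinking exponential, but it is diffusion inside the cell, present even without detectable free EGFP. It carries a fifth to a third of the diffusion amplitude. Giving that much signal the wrong shape could distort the slow time, and a difference in focusing could then pass for a drug effect.

My script therefore needs a membrane term and an interior term:

G(τ) = (1/N)·P·[(1 − f)·M + f·C] + G∞

Here M = 1/(1 + τ/τslow) is 2D diffusion, C = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))] is 3D diffusion, and P = 1 − T + T·exp(−τ/τT) covers the dark fraction T, with τT around 5 µs. N is the apparent particle number, f the fast fraction and G∞ the offset. I'll calibrate the focal radius w and axial-to-lateral ratio s with a dye.

I'll have it draw weighted residuals for every cell. They should be flat, and they expose the misfit of an extra exponential where adjusted R² hardly moves.

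On a few cells per treatment, I'll double the pinhole from 50 to 100 µm at constant power and look for a longer τfast. Only an unchanged τfast alongside a longer τslow would send me back to blinking. I'll also shift the focus into the cell, expecting f to go from about 0.2 to 0.4 with steady diffusion coefficients.

If the drug changes f, I won't call that internalization, since its link to trafficking is unproven. With the checks passed, I'll list it as fast intracellular diffusion and compare treatments on D = w²/(4·τslow).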